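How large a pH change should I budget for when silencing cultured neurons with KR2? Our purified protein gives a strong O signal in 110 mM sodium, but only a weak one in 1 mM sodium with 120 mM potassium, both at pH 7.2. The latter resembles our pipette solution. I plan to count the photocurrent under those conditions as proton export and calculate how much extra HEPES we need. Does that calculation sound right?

Your spectra don't establish proton export, so the calculation gives only a worst case for pumped protons. O amplitude can change while transport stays much the same. KR2 also carries potassium weakly, and potassium is the likeliest cause of your remaining signal.

Identify the carrier first. Keep sodium at 1 mM and replace potassium with N-methyl-D-glucamine (NMG), which isn't transported, matching pH and ionic strength. Any extra O in potassium over this baseline points to potassium. Then use both solutions in the pipette. A higher stationary current and faster light-off decay with potassium would support its transport.

Next, vary pipette pH between 6 and 9 in the NMG solution, with an established proton pump as a positive control. Expect KR2's stationary current to stay flat. That would give you no grounds for counting the whole current as protons, although it cannot exclude very high affinity proton transport.

Published results are mixed, so confirm with a potassium titration at constant sodium, and monitor pH in your neurons before changing the recipe.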